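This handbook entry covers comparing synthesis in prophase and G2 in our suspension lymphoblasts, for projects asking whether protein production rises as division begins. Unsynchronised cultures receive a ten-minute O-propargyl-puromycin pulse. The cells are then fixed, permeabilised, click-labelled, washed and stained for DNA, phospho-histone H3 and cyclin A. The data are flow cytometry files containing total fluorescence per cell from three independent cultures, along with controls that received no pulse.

An early-mitotic rise needs extra controls when it comes from weighing live cells, because solutes gained during swelling add to buoyant or dry mass. Here the readout is label incorporated into nascent protein in fixed, washed cells. Those solutes contribute no signal, so use the standard analysis without a swelling inhibitor.

1. Gate single cells with fully replicated DNA, because doublets would inflate the signal per event.
2. Take cells positive for both phospho-histone H3 and cyclin A as prophase. Cyclin A is degraded later in mitosis, so this excludes later stages.
3. Take cyclin A-positive, phospho-histone H3-negative cells from the same DNA gate as G2. They share the prophase cells' pulse and staining conditions.
4. Subtract the matching no-pulse background from each population, since autofluorescence and nonspecific dye binding do not reflect synthesis.
5. Divide the prophase signal by the G2 signal within each sample, and summarise across cultures, which are the independent replicates.

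Report a ratio reproducibly above one as increased protein synthesis per cell in prophase.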